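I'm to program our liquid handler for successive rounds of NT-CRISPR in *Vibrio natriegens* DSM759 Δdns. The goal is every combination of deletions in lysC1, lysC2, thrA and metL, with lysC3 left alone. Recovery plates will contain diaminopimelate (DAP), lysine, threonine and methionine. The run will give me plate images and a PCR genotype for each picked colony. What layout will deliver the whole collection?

The quadruple mutant needs its own layout. LysC3 is annotated as a kinase but provides no backup, so the fourth deletion cuts off DAP synthesis. That deletion yields no mutants even with these supplements, by NT-CRISPR or by allelic exchange. The evidence is thin, but it comes from my very background, and the cause is unknown. With fed wells alone, I could mistake an empty plate for a bad guide or a pipetting fault.

I'll therefore split the triple mutant before the last round. One half gets a plasmid expressing the remaining kinase, with the guide target and homology arms left out. The other gets empty vector and all four supplements. Both go through the same editing run, and diagnostic PCR of the chromosome decides what counts as a mutant.

DAP-dependent mutants from the fed half would let me use feeding. If only the complemented half delivers, I'll keep those clones and record the plasmid in their genotype. If neither does, I'll check editing and kinase expression.

Complementing first is standard for essential genes but unproven here, so both halves go on the deck.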